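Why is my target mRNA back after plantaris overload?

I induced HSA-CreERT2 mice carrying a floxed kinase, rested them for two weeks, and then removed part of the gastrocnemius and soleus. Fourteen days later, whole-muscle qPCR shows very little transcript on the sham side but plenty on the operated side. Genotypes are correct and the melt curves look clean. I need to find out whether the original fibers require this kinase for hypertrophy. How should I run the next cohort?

The natural first move is to keep injecting tamoxifen after surgery. That may lower the signal, but it can also change which cells are knocked out. Once satellite cells leave quiescence and differentiate, they express the HSA driver and apparently recombine too, probably before joining a fiber. If that impairs fusion, you could lose half or more of the growth for reasons unrelated to the original fibers.

Keep your schedule. The sham side shows that Cre worked, while the operated side also contains RNA from progenitors, fresh myonuclei and infiltrating cells.

Use in situ hybridization to see how much message lies within fibers. Count nuclei per fiber in sham (N0) and overloaded (N1) muscle, and calculate the unrecombined fraction as 1 − e × N0/N1, where e is starting deletion efficiency. Then compare fiber cross-sectional areas. Unimpaired growth alongside considerable re-expression cannot rule out a requirement.

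Reports on this driver conflict, and the case for progenitor deletion is indirect. To check it, run deletion-specific PCR on sorted myogenic cells, including differentiating ones, around day 5, with and without continued dosing.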